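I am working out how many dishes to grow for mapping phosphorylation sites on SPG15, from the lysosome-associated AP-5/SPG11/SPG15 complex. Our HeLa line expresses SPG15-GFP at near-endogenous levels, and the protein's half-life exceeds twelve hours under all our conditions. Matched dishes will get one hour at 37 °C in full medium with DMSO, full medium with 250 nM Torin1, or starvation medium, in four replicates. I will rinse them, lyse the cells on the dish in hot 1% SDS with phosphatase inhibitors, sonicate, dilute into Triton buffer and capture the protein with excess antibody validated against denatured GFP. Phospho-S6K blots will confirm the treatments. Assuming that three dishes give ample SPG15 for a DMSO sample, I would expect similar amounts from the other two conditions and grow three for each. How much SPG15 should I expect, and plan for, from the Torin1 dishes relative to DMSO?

One hour gives the amount of SPG15 very little time to change. Torin1 reduces translation and stimulates autophagy, but your half-life exceeds twelve hours under all three conditions, so any faster degradation is already included in that figure. Even if synthesis stopped completely, you would lose less than about 6% of the protein. Differences in cell growth over that hour would amount to a few percent at most.

Its location could change much more, because the association of this complex with lysosomes can respond to nutrient signaling. That would affect your yield if you were isolating lysosomes or using a mild extraction that left some membranes behind. You are lysing the whole culture on the dish in hot SDS and sonicating it, so the cytosolic and membrane-bound pools should both enter the sample. Nor is an hour of Torin1 likely to loosen enough HeLa cells for the rinse to matter.

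Could the treatment make the same amount of protein harder to capture? Altered binding partners or conformation might hide the tag in a native complex, but denaturation removes those differences. Your antibody recognizes denatured GFP, so phosphorylation of SPG15 should not affect binding, and it is present in excess after the same dilution into Triton for every sample. I see no step that would selectively lose the protein from treated cells.

Individual phosphopeptides may certainly become scarcer after Torin1, and some may fall below detection. That would be part of the result you are looking for, and it would not imply poorer recovery of SPG15. With ample material in the DMSO sample, it gives you no particular reason to scale up one condition.

Expect essentially the same amount from Torin1 as from DMSO, roughly 95 to 100% before ordinary handling variation. I am confident enough in that to grow three dishes per sample for every condition, including starvation, which makes thirty-six dishes across your four replicates.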